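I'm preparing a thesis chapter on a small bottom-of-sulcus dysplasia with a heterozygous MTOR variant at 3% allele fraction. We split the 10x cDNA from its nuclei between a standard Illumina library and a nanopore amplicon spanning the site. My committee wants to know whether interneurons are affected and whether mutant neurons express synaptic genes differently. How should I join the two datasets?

Both libraries descend from the same tagged transcripts, but amplification and sequencing may introduce tag combinations that never existed. Joining on cell barcode alone can yield far too many mutants, even with consensus calling.

Keep that loose join, then build a stricter one requiring each molecule's barcode and UMI among your Illumina MTOR reads. Let only the stricter calls decide which types, including interneurons, are carriers. Save the loose calls for comparing synaptic genes within those types. If microglia stay mutant after UMI matching, examine DNA before dropping them, since researchers dispute their involvement.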